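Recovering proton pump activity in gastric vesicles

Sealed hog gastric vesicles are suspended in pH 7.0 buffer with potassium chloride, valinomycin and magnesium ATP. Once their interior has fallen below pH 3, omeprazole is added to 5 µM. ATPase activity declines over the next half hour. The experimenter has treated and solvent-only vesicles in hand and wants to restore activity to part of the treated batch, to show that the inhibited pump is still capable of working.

The choice of treatment depends on the pH the drug experienced before it reacted. When omeprazole meets a protein at neutral pH without acid activation, it can form cysteine adducts that resist reduction, probably through a carbon-sulfur bond at benzimidazole C2. Dithiothreitol (DTT) then prevents further loss but recovers neither activity nor thiols.

Here, however, the vesicle interior was below pH 3. Omeprazole accumulates in that space, is activated by the acid and reacts with pump cysteines facing it. The expected product is the familiar disulfide, so ordinary reduction is appropriate.

Pellet and resuspend the vesicles to remove free drug. Divide both the treated and the solvent-only batches, incubate one portion of each with DTT, and assay ATPase activity at intervals until it levels off. Normalize to protein and express each treated portion as a percentage of its matching control. Then calculate the fraction recovered as (reduced − unreduced)/(100 − unreduced). A substantial rise can be read in the usual way, as cleavage of the disulfide between drug and pump.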